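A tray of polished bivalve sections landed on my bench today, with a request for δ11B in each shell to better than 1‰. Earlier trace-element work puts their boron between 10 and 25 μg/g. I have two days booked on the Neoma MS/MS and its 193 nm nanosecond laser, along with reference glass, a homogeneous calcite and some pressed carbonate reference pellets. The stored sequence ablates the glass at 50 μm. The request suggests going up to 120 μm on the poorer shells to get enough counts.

If I widen the beam on the shells, I have to widen it on the glass too. On this instrument, carbonate δ11B tends to climb once the sample beam exceeds the standard's, although plasma-loading models and older machines point to a drop. The pre-cell filter removes scattered calcium and argon background but leaves this bias. Following the request could make the boron-poor shells look isotopically heavy.

1. I will choose the diameter on the poorest shell, aiming for about 40 mV of 11B on 10^11 Ω amplifiers. I will try 50–80 μm at 4.5 J/cm² and 12 Hz first.
2. I will use that diameter on everything, within 10 μm, with the same fluence, repetition rate and mode. This step matters most. It includes the pellets, even if they ablate twice as fast as glass, because matching diameter works better here than matching mass. If I need a bigger beam, I will change it throughout and recheck accuracy.
3. I will hold the glass beam fixed and measure the homogeneous calcite in triplicate at smaller, equal and larger diameters, in a session that resolves shifts below 1‰. I will plot bias(d) = δ11B(d) − δ11B(matched diameter) against (d/d_standard)². I expect a flat but noisier trend below one and a rise above it. If the rise persists when I repeat this with shallow transects, down-hole fractionation is an unlikely cause.
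4. I will check accuracy separately, as measured minus accepted δ11B, on secondary standards spanning the shells' textures and B/Ca. Offsets should lie within combined uncertainty, with no trend against signal or B/Ca.
5. I will clean the skimmer cone between sessions, since deposits add their own bias.

The evidence for the rise is slim, and coarser aerosol from wide beams is only an untested explanation. My plot will therefore be a local check, and I will not use it to correct shells. Another laser, tuning or spectrometer would mean retesting both sign and size.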